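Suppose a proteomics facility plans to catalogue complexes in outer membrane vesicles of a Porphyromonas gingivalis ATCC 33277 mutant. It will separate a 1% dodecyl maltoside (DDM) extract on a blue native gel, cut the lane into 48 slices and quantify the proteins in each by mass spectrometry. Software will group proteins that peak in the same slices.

**1. Why would direct loading fall short?**

These extracts smear, spreading proteins across many slices. Even an abundant complex may lack a clear shared peak.

**2. Would thinner slices solve that?**

No. Resolution is lost in the native gel, before anything is cut or measured.

**3. What should the facility do?**

One wash considerably improves native resolution in this background. The facility should dilute the extract about tenfold in cold native buffer containing 0.5% DDM, return it to its starting volume on a 100 kDa ultrafilter, and only then add dye and load.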